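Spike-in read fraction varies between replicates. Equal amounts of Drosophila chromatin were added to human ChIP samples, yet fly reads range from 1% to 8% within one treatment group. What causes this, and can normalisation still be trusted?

An eightfold spread within one group is most likely technical, so don't apply those scaling factors yet. Sequence the inputs, if you haven't, and compare their fly fractions with those of the ChIPs.

If the inputs vary in parallel, the starting ratio differed. This is the usual cause, since equal fly chromatin only helps when human chromatin is also equal, and cell counts, lysis and shearing all vary. You can often correct it by dividing each ChIP's fly-to-human ratio by that of its input. Next time, measure the sheared human DNA and add spike-in from one well-mixed batch before taking the input.

If the inputs agree, suspect the IP. With a separate spike-in antibody, a weak human pulldown inflates the fly share, so look for poor human enrichment in the 8% samples. Variable background also shifts the ratio. Use an antibody and bead master mix, standardise the washes and repeat failed IPs.

Also exclude a counting problem by aligning to a combined genome and counting unique, deduplicated reads. Aim for at least a few hundred thousand fly reads, with clear peaks.

Trust the normalisation if it brings replicates together and the treatment effect exceeds the remaining spread. Otherwise, use background-bin or TMM normalisation, which cannot establish a global change, and test that separately by western blot or ChIP-qPCR.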